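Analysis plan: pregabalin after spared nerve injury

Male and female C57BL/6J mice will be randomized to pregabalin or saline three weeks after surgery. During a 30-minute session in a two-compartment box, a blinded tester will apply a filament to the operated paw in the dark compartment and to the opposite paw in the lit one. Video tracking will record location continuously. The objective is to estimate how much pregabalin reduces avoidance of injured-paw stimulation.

Each mouse's shift will be its percent time in light during minutes 25–30 minus that during minutes 0–5. Saline groups will be assessed first, by sex, because females may fail to acquire avoidance despite session totals resembling those of males. A sex passes if its controls prefer the dark overall, most shift upward, and the confidence interval for their mean shift lies above zero. Otherwise, its data will be shown and its pregabalin effect declared inconclusive. Sexes will be pooled only if both pass and behave similarly, since including one without avoidance roughly halves the estimate.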